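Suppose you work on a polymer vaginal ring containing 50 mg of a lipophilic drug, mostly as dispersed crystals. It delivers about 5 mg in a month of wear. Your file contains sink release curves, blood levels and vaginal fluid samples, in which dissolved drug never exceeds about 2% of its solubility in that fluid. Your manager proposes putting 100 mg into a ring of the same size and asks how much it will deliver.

Answer "twice as much" and you will overshoot. As a matrix empties from the outside inward, drug must cross a growing depleted layer, and cumulative release scales roughly with the square root of loading.

Now, when would that rule also fail? It fails when a poorly soluble drug saturates the vagina's half milliliter or so of fluid. Delivery is then limited by removal of dissolved drug, and a richer ring adds almost nothing. You would need residual assays from worn rings to calibrate a different slowing factor for each loading.

But look at your fluid samples. They reach only 2% of solubility. Even doubling the release rate would take them to roughly 4%. The fluid has plenty of room, so the matrix remains in control.

Go ahead, then, and multiply 5 mg by √(100/50). You get about 7 mg for the month, which leaves the ring far from depleted. Check that the new batch releases about 1.4 times as much in the sink test, and give your manager that estimate.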